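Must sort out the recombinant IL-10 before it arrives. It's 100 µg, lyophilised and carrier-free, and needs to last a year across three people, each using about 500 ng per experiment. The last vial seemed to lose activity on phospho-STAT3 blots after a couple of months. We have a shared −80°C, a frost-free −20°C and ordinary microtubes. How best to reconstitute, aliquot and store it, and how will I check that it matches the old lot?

I'll add carrier protein and keep single-use aliquots at −80°C. The likeliest reasons the last vial faded are repeated thawing, including the warming cycles of the frost-free −20°C if it lived there, and adsorption to plastic. Before delivery I'll get low-binding tubes and sterile-filtered PBS with 0.1% low-endotoxin BSA.

On the day, I'll let the vial reach room temperature, spin it down and reconstitute in the datasheet's solvent, typically 1 mL for 100 µg/mL. It needs 15 minutes or so with gentle swirling and no vortexing. I'll avoid acidic diluents, because low pH splits the active dimer. Then I'll dilute to 50 µg/mL with PBS/BSA, giving 2 mL.

A 12 µL aliquot holds 600 ng, enough for one experiment with pipetting slack, and the vial makes about 160. If that's too many tubes at once, I can make 50 and freeze the rest in 200 µL portions to split later, at the cost of one extra thaw. I'll snap-freeze them and give each person a box at the back of the −80°C, keeping several reference aliquots separately. Thawed leftovers get discarded. If the datasheet guarantees only three to six months in solution, a year is still reasonable with periodic checks.

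To compare lots, I'll treat one batch of responsive cells with 0, 0.1, 0.3, 1, 3, 10 and 100 ng/mL of each for 15 to 20 minutes, then blot for phospho-STAT3 (Tyr705) and total STAT3 on the same membrane. The low doses matter because saturation hides lost potency. Half-maximal doses within about twofold across two or three runs count as a match.

The old vial is a doubtful standard, so the new lot may well look stronger. In that case I'll set the working dose from the new curve, using earlier blots as a rough guide. Every three months I'll repeat a half-maximal and a saturating dose, with a reference aliquot alongside to separate handling problems from changes in the cells or stock.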